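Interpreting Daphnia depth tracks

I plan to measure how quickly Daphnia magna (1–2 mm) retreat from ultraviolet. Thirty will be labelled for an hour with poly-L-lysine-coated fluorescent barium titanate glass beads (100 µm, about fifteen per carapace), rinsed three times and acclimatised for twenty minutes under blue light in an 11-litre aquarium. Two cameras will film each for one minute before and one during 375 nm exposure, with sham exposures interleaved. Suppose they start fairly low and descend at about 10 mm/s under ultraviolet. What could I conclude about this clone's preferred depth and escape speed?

Daphnia are only a few percent denser than water and hold their depth by swimming against slow sinking. Barium titanate glass is roughly four times as dense as water, so fifteen 100 µm beads add about 25 µg of submerged weight. The animal's own is roughly 5–40 µg, so you would increase it by half to severalfold.

You therefore could not infer the clone's preferred depth or escape speed, because ballast would both lower the starting position and speed descent. Faster descent than in shams would show an ultraviolet response, but subtracting shams would not recover normal swimming. Film unlabelled animals under infrared backlighting, or use a nanoscale label of negligible weight.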